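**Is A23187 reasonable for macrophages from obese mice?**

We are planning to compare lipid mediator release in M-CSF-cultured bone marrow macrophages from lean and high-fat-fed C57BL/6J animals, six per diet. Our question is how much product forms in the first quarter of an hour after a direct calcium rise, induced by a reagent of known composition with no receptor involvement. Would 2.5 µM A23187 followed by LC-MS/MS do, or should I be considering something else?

**Best answer:** Yes, it will do. You may come across advice to replace ionophore with 1% Staphylococcus aureus-conditioned medium, sterile-filtered and left on for 3 hours. That applies to general COX and LOX profiling in this cell type, where a 15-minute A23187 treatment leaves total output well below what the longer bacterial stimulus achieves. Even there, experience varies from lab to lab, and people should run the two side by side.

The deciding detail in your post is that you want the immediate response to calcium, delivered by a known reagent without receptors. Ionophore does precisely that. Hours of exposure to a complex bacterial mixture would answer another question, however large the peaks.

Process lean and obese samples together, in buffer with 1 mM calcium chloride. Stagger the additions so that every well gets exactly 15 minutes, then put the supernatant straight into ice-cold methanol with labelled internal standards. Include DMSO controls, check viability and normalise to cell number. Compare the six animals per diet using your ionophore protocol as planned.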